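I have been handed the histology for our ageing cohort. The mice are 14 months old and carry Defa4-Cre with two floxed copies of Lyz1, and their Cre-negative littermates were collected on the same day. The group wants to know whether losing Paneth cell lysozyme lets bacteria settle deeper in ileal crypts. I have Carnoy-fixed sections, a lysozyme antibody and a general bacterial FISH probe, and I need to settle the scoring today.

Before I start, does the age of these animals change what the genotype means? It would if the floxed gene were Atoh1. Older Defa4-Cre; Atoh1 mice lose small intestinal goblet and enteroendocrine cells as well as Paneth cells, so they stop being a Paneth-specific model. The useful question is which lineages would need the deleted gene if recombination reached further than intended.

Here the gene is Lyz1. It encodes a secreted enzyme, specifies no lineage, and in the ileal epithelium is essentially a Paneth product. Even a completely recombined crypt would still make goblet and enteroendocrine cells. I can treat this as an ordinary conditional knockout, with no need for a lineage survey across ages.

I will confirm that lysozyme staining is lost, code the slides, and measure bacterial depth in well-oriented crypts from the same ileal segment. Then I will average within each mouse and compare genotypes, allowing for cage. If they differ, I will report it as a consequence of losing Paneth cell lysozyme.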